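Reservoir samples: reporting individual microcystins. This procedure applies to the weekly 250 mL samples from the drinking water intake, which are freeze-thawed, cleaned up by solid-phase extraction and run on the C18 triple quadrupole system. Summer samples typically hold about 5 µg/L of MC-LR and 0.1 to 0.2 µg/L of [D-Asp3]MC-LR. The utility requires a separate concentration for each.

1. Calibrate [D-Asp3]MC-LR on 981.5 → 539.3, and require 375.2 as qualifier. These ions locate the missing methyl. The familiar 135.1 and 213.1 also come from coeluting isomers demethylated on the Adda backbone (dmAdda), so they can overreport despite correct retention and ion ratio.
2. Acquire 553.3, 361.2 and 585.3 in the same window. These are the dmAdda versions of 539.3, 375.2 and the confirming ion 599.4, displaced by 14 Da, and their appearance together flags those isomers.
3. Check that the analyte elutes clear of MC-LR, because [Dha7]MC-LR runs at about that position and contributes to 539.3.
4. Set reporting limits from the selective ions, since they are less intense. Increase dwell time or concentrate the extract when needed.
5. Compare results from 539.3, 375.2 and 135.1 in actual reservoir extracts. The first two should agree, while a surplus on 135.1 suggests interference. Typical dmAdda levels are uncertain, and clean controls cannot reveal them.
6. Label any value obtained solely from 135.1 as summed isomers, because that ion cannot assign it to one variant.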